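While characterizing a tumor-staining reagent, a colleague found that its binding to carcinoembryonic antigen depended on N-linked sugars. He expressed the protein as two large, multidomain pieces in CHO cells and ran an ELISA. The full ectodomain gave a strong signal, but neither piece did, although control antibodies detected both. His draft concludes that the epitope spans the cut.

That conclusion is premature. Antibodies occasionally ignore a large fragment while strongly recognizing a domain within it, even from identical host cells. Examples are few, and his controls validate only their own epitopes, so he should check by titrating against every single domain beside the existing proteins.

Should one bind, he must mutate all its glycan sites one at a time, without skipping complex-type positions. Any mutations that lower the signal then belong in the full ectodomain, alone and together, because a sugar required on a fragment may be dispensable there.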